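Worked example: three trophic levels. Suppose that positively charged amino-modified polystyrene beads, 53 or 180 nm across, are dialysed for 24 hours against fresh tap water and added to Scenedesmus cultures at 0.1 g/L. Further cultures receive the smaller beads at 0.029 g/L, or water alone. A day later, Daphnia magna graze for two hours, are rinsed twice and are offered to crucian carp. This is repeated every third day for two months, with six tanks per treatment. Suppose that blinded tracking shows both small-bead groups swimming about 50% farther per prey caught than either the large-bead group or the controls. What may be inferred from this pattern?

Let's start with what we measure. Distance per catch rises when fish search or strike less efficiently, but it also depends on the prey. Could bead-damaged Daphnia produce the signal? They would have to become substantially harder to find or catch, whereas sluggish prey should usually be easier. Testing with unexposed prey would isolate a lasting change in the fish.

Could tap water clump the beads? Some clumping is possible, and light scattering would measure it. But if it erased the size distinction, we would expect similar results at equal mass, and we see a 50% difference. Soluble additives are also an unlikely explanation, since they must survive dialysis, transfer through Daphnia and two rinses.

Now suppose size were irrelevant. If added mass governed the response, both 0.1 g/L groups would match. If nominal surface area governed it, the low-dose small beads would match the large beads, since 0.1 × 53/180 is about 0.029. Neither happens.

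We can therefore infer that the smaller beads, supplied through this food chain, reduce foraging efficiency where the larger ones do not, at matched added mass or nominal surface area. Whether that reflects particle number, better transfer or greater toxicity remains open, and behaviour alone does not show entry into the brain.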